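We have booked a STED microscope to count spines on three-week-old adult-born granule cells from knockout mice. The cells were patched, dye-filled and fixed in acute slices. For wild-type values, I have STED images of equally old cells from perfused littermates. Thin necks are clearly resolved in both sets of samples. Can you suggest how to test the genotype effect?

First obtain wild-type cells sliced, filled and fixed exactly like the knockouts. That preparation alone can lower density in young granule cells by nearly half, mimicking a strong phenotype. If spines have retracted, even STED cannot recover them, and gains in sliced CA1 do not predict these cells' behavior.

Report the knockout-to-wild-type ratio among filled cells, since ratios travel between preparations better than densities do. For planning only, expect wild-type fills near perfused density × 0.56. That estimate is weakly established, so check it against your new controls.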